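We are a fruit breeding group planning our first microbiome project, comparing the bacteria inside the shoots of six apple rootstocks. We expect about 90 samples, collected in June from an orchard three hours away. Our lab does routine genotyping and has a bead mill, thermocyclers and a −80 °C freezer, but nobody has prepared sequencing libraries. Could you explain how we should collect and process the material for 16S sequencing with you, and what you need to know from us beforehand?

I would collect and extract in your lab, then send us DNA for library preparation and sequencing. Start with a pilot of six to twelve samples before June, because apple plastid and mitochondrial DNA can overwhelm the few bacteria in shoots. It should use 799F/1193R primers, which discriminate against plastids, with the bacterial band gel purified away from the larger mitochondrial product. This nearly eliminates host reads in some tissues but leaves them dominant in others, so we need to check yours by sequencing. If they stay high, we would add blockers matching whichever apple organelle remains (3′ C3 spacer oligos or PNA clamps) to the first PCR and check for lost bacterial taxa. The final bacterial fraction then sets your sequencing depth.

For 90 samples, use 15 trees per rootstock spread across orchard blocks, pooling three shoots per tree. Cut healthy 10 to 15 cm sections of the same age and canopy position, ideally on one dry day. Wear gloves, disinfect secateurs between trees, and transport the bagged shoots on ice packs without freezing them.

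Within 24 hours, remove the leaves and surface sterilize. A reasonable starting point is 70% ethanol for one minute, 2% sodium hypochlorite for three minutes and three sterile water rinses. Plate some final rinse and save some for PCR, since dead bacteria can leave DNA. Trim off the exposed ends, slice finely and freeze duplicate 50 to 100 mg portions at −80 °C. Allow two or three people a full day. Peeling the bark aseptically is better if your interest is specifically wood and xylem.

Grind the tissue frozen with steel beads, then beat with fine beads to break bacteria, using one extraction kit with inhibitor removal. Randomize rootstocks across batches, include a blank in each and a mock community overall, and work away from genotyping PCR products. Aim for about 30 µl at 10 ng/µl or more by fluorometry, shipped frozen, but confirm submission requirements with us first. Send the blanks even if they read zero.

Beforehand, please tell us whether the trees are grafted and to which scions, since their shoots would be scion tissue. We also need the orchard layout, tree ages, spray history (especially antibiotics, copper and biologicals), any fire blight, your budget and deadline, and whether you want fungal profiles or help with analysis.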